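Trypanosomes lacking the modified DNA base J accumulate antisense RNA where transcription ends. These peaks appear when polyadenylated RNA is sequenced, but nearly vanish when all non-ribosomal RNA is included, probably because unchanged transcripts swamp them.

Similarly, stimulated worm neurons can lose a fluorescent peptide while the scavenger cells that collect it grow no brighter, probably in part because other neurons supply it constantly. Both measurements probably bury one changing contribution among others.

**Exercise.**

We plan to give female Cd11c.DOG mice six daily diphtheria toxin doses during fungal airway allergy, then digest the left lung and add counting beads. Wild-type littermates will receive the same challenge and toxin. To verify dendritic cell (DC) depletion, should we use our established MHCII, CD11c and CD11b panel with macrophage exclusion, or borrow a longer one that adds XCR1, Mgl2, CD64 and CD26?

**Solution.** The established gates sum several populations, and a sum understates any change that its members don't share. Conventional DCs correspond to the polyadenylated RNA or the stimulated neurons. Here, however, the remainder actually grows: CD64+ inflammatory DCs can exceed control numbers enough to hide the entire loss. Neither MHCII+CD11c+ nor CD11b+ counts need fall, so you could discard a successful experiment.

Borrow the longer panel. Exclude macrophages by marker combinations, never CD64 alone, and separate CD26-high cDC2s from CD26-low CD64+ inflammatory DCs. Judge depletion on absolute numbers of XCR1+ cDC1s and Mgl2+ cDC2s, calculating 1 − (mean treated count / mean control count) for each.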